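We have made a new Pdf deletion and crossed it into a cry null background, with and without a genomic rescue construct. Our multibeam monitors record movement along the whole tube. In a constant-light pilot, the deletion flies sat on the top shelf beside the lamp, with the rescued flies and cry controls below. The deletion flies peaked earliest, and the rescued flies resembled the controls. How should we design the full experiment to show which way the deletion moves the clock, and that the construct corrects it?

Make brightness a factor, and put all three genotypes at every level. Flies lacking CRY and PDF still detect light visually, and their activity can peak hours ahead of controls in bright light but hours behind in dim light. Your deletion might have looked delayed on a darker shelf. Putting everyone on one shelf would still give an answer for only that intensity, however steady the controls were.

1. Arrange roughly 30, 300 and 1,000 lux, measured where the tubes sit in the monitors. Log lamp type and, if you can, irradiance. Match entrainment and temperature.
2. Load about 30 flies of each genotype per level, and record nine days of constant light.
3. Fit a cosine to each fly's movement on day two and use its peak. Expect deletion rhythms to fade after four or five cycles, which spoils a regression across the whole record.
4. Tabulate period and rhythmicity for every group. A period a couple of hours short contributes drift even by day two.
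5. Within each level, find d, the deletion's circular mean minus that of the cry controls, and wrap it as ((d + 12) mod 24) − 12. Do likewise for the rescued flies.
6. Bootstrap flies within groups to test whether these differences change with intensity. Where neighboring levels differ by nearly twelve hours, add one between them, since direction is ambiguous.
7. Repeat everything, because runs can disagree by a few hours.

Call the effect a general advance only if it stays negative at all levels. Full rescue should keep flies near the controls throughout. Stocks differ, so your series must establish how this allele behaves.

A claim about the clock also requires PER amplitude and nuclear versus cytoplasmic localization in the fifth small ventral lateral neuron and CRY-positive dorsal lateral neurons. In double mutants, PER may cycle weakly and fail to track behavior.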